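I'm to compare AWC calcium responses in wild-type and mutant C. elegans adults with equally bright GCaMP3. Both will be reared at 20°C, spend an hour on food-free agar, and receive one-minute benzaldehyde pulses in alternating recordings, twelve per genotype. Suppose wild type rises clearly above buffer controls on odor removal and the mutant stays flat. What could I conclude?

A missing response makes me ask about history, because organisms carry earlier conditions into a test. Diatoms grown with a little bacterial broth yield more colonies after DNA transfer, possibly through altered physiology. Here the candidate would be feeding: even wild-type adults straight from food can show no AWC removal response. The cause is unknown and labs' results differ, so I should check it against this design.

That explanation needs recently fed animals. Mine will all have had the same hour without food, and responding wild types would show that this suffices on our rig. I would take the ordinary reading, and report that the mutant's odor-removal response is impaired under these conditions.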